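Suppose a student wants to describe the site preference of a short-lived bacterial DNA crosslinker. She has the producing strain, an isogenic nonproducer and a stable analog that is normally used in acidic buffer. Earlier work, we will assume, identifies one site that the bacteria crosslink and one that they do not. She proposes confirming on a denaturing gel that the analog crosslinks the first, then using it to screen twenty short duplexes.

**Would a strong band on the first site justify her screen?**

No. An analog can react at an accepted site and still favor a rejected one. A mostly cyclized, methylene-linked colibactin analog at pH 5 robustly crosslinks GC-centered sites that bacterial colibactin at pH 7.4 scarcely crosslinks. She needs to check for a similar reversal.

**What should she measure first?**

She should expose both known sites, on separate duplexes, to each agent at subsaturating doses, with vehicle and nonproducer controls. The analog goes into both its acidic buffer and the bacterial medium. She then calculates 100 × crosslinked intensity / (crosslinked + uncrosslinked intensity) and orders the sites within each agent and condition.

**If both agents give a band only at the first site, is she finished?**

Not yet. A missing crosslink band leaves room for adducts on one strand, and two sites do not define a preference. She should test central, reacting and flanking substitutions and map the reacting bases. Until rankings and bases both match, she should screen with the producing strain.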